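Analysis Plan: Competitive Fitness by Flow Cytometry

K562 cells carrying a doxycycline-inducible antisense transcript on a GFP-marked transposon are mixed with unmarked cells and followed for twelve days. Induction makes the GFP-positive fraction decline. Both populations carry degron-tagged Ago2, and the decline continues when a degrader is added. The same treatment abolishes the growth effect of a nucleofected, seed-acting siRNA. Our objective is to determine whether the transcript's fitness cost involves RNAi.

The primary inference will depend on controls induced from the transposon. Removing Ago2 by degradation, as by deletion, leaves three Argonautes capable of seed repression. Expressed RNAs may therefore retain activity even when a nucleofected duplex loses it. Support for this divergence is limited and inconsistent across laboratories, so the analyst should compare both delivery routes in this system.

1. We will build lines carrying at least two validated seed-acting shRNAs, a scrambled hairpin and an empty cassette, each separately. Selection, induction and sampling will match the transcript line. RNA expression and Ago2 depletion will be verified throughout.

2. Fitness will be the slope of ln[p/(1 − p)] against time, where p is the GFP-positive fraction. Within the vehicle and degrader arms separately, we will subtract the scrambled slope from each hairpin slope, and the empty-cassette slope from the transcript slope.

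3. Hairpin results will be evaluated first and will determine the permitted claim. We will report evidence against RNAi only if degradation eliminates their fitness costs while the transcript's cost remains. If they stay active or are unavailable, we will state that the effect tolerates Ago2 depletion in K562 and that its mechanism is open.

4. Continued hairpin activity will trigger deletion of Ago1 and Ago3, repetition of the controls, and quantification of Ago4. Neither those cells nor Drosha or Dicer mutants will be presumed to lack RNAi.

5. The competition will be repeated in an unrelated line.

6. Small RNAs bound to all four Argonautes will be recovered with T6B peptide from transcript and empty-cassette cells and sequenced. We will report transcript-matching reads of 18–25 nucleotides over total reads, tabulate seeds at positions 2–7, and assay abundant species as siRNAs. Any available seed-toxicity scores will be compared between enriched and depleted endogenous RNAs as an exploratory, correlative analysis.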